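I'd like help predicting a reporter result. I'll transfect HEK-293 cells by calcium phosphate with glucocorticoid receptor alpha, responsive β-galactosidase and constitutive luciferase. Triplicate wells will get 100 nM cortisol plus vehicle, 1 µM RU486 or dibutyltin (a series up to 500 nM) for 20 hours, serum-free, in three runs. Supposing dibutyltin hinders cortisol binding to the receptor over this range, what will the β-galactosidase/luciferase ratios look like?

The main thing I would weigh is toxicity, since dibutyltin can damage cells and serum-free medium leaves more of it available. To mimic receptor inhibition, however, it would have to reduce β-galactosidase substantially more than luciferase. Cell loss lowers both and largely cancels in the ratio, while impaired protein synthesis tends to show readily in the shorter-lived luciferase. Some stress at 500 nM is possible, but it is unlikely to dominate the series in HEK-293 cells over 20 hours. Your raw luciferase values will flag any dose where it does.

Cortisol at 100 nM is also fairly near saturation, which could blunt a weak competitive effect. That would make the decline shallower, but if binding is appreciably hindered under these conditions, transcription should follow.

I would expect the highest ratios with cortisol plus vehicle, strong suppression with RU486, and a concentration-dependent fall with dibutyltin. The lowest doses should sit near vehicle, with the clearest reduction at 500 nM, probably still above the RU486 level unless binding is almost completely blocked. Luciferase should stay comparatively steady, so the decline will come mainly from β-galactosidase.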